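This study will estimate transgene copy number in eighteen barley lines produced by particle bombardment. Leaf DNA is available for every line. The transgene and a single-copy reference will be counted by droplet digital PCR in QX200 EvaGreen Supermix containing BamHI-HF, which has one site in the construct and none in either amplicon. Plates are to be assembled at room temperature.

Cutting will be verified before counting, because BamHI-HF may barely work in this mix at room temperature, letting tandem copies register as one. Reactions of 22 µL (1× supermix, 5.5 U enzyme, about 140 ng DNA) will stand for 15 minutes at room temperature or 37 °C. A gel will compare them with uncut DNA and a digest in the enzyme's own buffer. The condition reproducing that digest's smear, probably 37 °C, will precede droplet generation, provided blanks gain no positives. Because smearing cannot prove complete separation, counts must also match a predigested aliquot.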